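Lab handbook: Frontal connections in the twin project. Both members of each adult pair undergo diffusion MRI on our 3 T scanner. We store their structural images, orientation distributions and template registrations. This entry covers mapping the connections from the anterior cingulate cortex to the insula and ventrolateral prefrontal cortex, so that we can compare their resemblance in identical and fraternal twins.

1. Track with unmodified distributions first. Anterior–posterior bundles often divert these lateral routes, so twin resemblance could reflect shared tracking failures. Continue only if the routes are scarce and the intervening orientations run mainly anterior–posteriorly.
2. Mask the deep frontal white matter where the routes cross the cingulum, forceps minor and anterior thalamic radiation. Exclude the gray–white boundary, because alignment there is poor.
3. Align everyone's voxels and orientations, and sample a few hundred shared directions, so that amplitudes are comparable.
4. Compute the across-participant standard deviation, SD(v,d), for each voxel v and direction d. Within the mask in native space, replace each amplitude F(v,d) with F(v,d)/SD(v,d). This is the essential step, because it favors weak but consistent orientations.
5. Retrack with identical anatomical constraints and settings, so that changes reflect the weighting alone.
6. Check that routes match tracer anatomy and gains concentrate in the two targets, because uniform gains suggest mere flattening.
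7. Report both versions, because human ground truth is lacking and multi-tissue deconvolution is untested.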